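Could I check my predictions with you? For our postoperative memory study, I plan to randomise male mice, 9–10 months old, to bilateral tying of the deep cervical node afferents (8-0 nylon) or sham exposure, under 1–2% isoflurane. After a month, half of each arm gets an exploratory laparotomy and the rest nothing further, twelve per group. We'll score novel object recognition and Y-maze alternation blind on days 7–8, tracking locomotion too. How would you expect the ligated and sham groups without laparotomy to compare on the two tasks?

The first thing I would weigh is whether tying the afferents could swell the brain enough to alter behaviour. A mouse holds roughly 35–40 µL of cerebrospinal fluid and makes roughly 0.1–0.3 µL per minute, replacing it several times daily. Retaining even a few percent of that flow for five weeks would add a volume comparable to the brain's, so outflow must rebalance early. It can, because routes to the superficial cervical nodes and along the spine remain open. Slower clearance of large solutes is likely, but appreciable oedema is not.

Could that slower clearance impair memory by itself? It could, particularly on demanding tasks. However, this is about five weeks of partial obstruction in middle-aged mice with no amyloid model or second inflammatory insult, so I would expect any effect here to be small. With twelve per group and a rough standard deviation of ten percentage points, a difference would need to be around twelve points to show reliably.

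I would expect the two groups to perform similarly, with roughly 60–70% alternation, a clear novel-object preference and comparable locomotion. If anything slips, it is likeliest to be a modest fall in object recognition after ligation. Similar scores would not mean that the ligation failed.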